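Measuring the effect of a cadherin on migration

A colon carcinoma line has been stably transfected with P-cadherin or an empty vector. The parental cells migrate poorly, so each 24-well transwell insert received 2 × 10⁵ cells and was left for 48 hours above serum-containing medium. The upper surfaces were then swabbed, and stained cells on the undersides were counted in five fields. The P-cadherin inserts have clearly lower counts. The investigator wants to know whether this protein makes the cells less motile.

A transwell count arises from two events: a cell gets free of its neighbors, and it crawls through a pore. On a crowded membrane, even well-dissociated cells reaggregate, and a stickier line holds itself on top. A long, dense assay can therefore make faster cells look slower. Because P-cadherin mediates adhesion, repeat the comparison with fewer cells and earlier fixation, however poorly the line migrates.

1. Estimate coverage as cell number × cell footprint ÷ membrane area. On 0.33 cm², 2 × 10⁵ cells of 15 µm diameter fill the membrane before spreading, whereas 2 × 10⁴ cover about 10%.
2. Seed about 2 × 10⁴ cells per insert, with a parallel set at 2 × 10⁵.
3. Pilot both lines, since the control cannot reveal clumping in the transfectant. Start with 4, 8 and 16 hours, staying below the doubling time.
4. Examine the upper surface before swabbing. Take the earliest countable time at which both sparse cultures remain mostly single cells.
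5. If counts are low, score the entire membrane and add inserts before adding cells or hours.
6. Divide P-cadherin counts by vector counts for each density and time, and compare densities at matched times.
7. Check adhesion separately by shaking single cells in a nonadhesive dish at about 80 rpm for 15 minutes and counting clusters of more than ten cells.
8. If the protein is shed, place each line's conditioned medium beneath parental cells, since soluble and surface forms may act oppositely.

Similar ratios across densities make crowding an unlikely explanation. If the ratio shifts or crosses one, report both conditions unpooled and take the sparse result as the better estimate of individual motility.

Evidence for reversal is narrow, adhesion is its likely but unproven cause, and the crossover density is unknown. Dense assays do not always mislead, and sparse seeding is unsuitable for studying collective migration.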